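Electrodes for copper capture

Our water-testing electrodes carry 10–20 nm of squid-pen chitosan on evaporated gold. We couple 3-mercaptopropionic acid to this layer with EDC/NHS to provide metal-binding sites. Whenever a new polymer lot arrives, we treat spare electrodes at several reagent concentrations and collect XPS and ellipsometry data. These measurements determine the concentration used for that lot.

1. Include buffer-only and EDC/NHS-only electrodes, and hold every finished bath near pH 6.5. Acid would dissolve the layer and confuse the comparison.

2. Fail any bath that leaves less dry thickness than buffer alone. Surplus thiol is thought to exchange with chitosan at the gold, so a ruined electrode can give the best sulfur reading.

3. Report gold with the other elements. When it climbs as thickness drops, the polymer is coming off.

4. Fail baths that produce S 2p intensity near 162 eV, which marks sulfur bonded to gold. Never use a clean spectrum to overrule step 2, because coating loss shows up sooner.

5. Score passing electrodes as sulfur percentage times the proportion near 164 eV, and use the most dilute bath on the plateau. Leave failures unscored, since their sulfur need not belong to the polymer.

6. Soak a spare in the measurement electrolyte and confirm that layer and thiol remain. The exchange explanation is tentative, so verify limits for each lot instead of borrowing them.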